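A strong response can vanish when it is added to a flat or opposite one. Seedlings transferred to the herbicide fluridone sprout more branches along their old root and fewer along their new root, so counting the whole length can suggest that little has happened.

Likewise, some antibodies detect both the singly and doubly phosphorylated versions of a protein. When treatment turns the second into the first, one rises as the other falls, and the steady signal resembles drug resistance.

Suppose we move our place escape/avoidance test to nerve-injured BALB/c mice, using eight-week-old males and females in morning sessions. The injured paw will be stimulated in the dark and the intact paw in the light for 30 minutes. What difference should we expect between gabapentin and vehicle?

Gabapentin should reduce movement toward the light, but our mean merges two sexes just as those readings merge zones or protein forms. In C57BL/6J mice, thin and unexplained evidence shows that avoidance can appear in males alone while total time in light looks similar. For BALB/c this is only a suspicion. If it holds, expect about half the male effect in a balanced cohort, making the drug look feeble. Splitting the data won't supply avoidance that never developed, so validate first.

1. Calculate each mouse's change in percent time in light between the first and last five minutes.
2. Confirm within each sex that vehicle mice favour the dark yet move increasingly into the light.
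3. Where they do, compare drug and vehicle changes with a confidence interval.
4. Pool only if both sexes pass and behave similarly. Show a failed sex's data and mark its drug effect inconclusive.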